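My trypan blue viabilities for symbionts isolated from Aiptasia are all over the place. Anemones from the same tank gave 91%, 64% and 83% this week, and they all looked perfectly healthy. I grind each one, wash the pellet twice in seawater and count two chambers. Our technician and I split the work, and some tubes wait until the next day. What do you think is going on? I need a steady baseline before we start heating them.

My best bet is the overnight wait. Freshly isolated symbionts can deteriorate in a pellet with leftover host material, so check whether the 64% tube was one that waited. Count within an hour of grinding, and leave anemones intact until someone has time. If tubes must wait, try fixing them straight away in 10% formalin, since symbionts fixed alive can still exclude trypan blue. This is not widely validated, so first check that fixed healthy and heat-killed cells match their fresh counts the next day, then treat all samples alike.

Next is a difference between the two of you, in either grinding or scoring. Fix the volume and number of strokes, spin at about 800 g for five minutes, and agree on photographs of what counts as blue. Stained host debris and nematocysts can easily inflate the dead count.

The stain itself also adds noise, because trypan blue can precipitate in seawater and is hard to see against brown pigment. Filter the stock, mix it 1:1 just before use, and read at five minutes. Score at least 300 cells, which gives about four percentage points of counting uncertainty either way.

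To separate these causes, split one homogenate into coded tubes and both count them now and tomorrow. A drop overnight implicates storage, while disagreement on the same tube implicates staining or scoring. If neither appears, each grind half of one anemone.

Before heating, aim for five anemones within about ten points of each other, alongside a control killed at 60 °C for 15 minutes. If scoring stays ambiguous, switch to SYTOX Green on a fluorescence microscope, using unfixed cells.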